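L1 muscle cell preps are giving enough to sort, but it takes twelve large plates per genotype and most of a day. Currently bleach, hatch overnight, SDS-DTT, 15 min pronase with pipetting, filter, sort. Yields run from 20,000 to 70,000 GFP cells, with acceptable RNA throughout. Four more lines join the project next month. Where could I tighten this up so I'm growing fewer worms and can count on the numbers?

I'd standardise the digest first, since variable cell release is the likeliest cause of that spread.

- Count the L1s and keep pellet volume constant.
- Time freshly thawed SDS-DTT to about 2 minutes, since overexposure kills cells.
- Use 15 mg/mL pronase from one lot, with a fixed pipetting routine. Strains can digest at very different rates, so 15 minutes may not suit them all. Check each tube every 2 to 3 minutes and stop it with cold medium containing serum once most larvae have opened.
- Use low-binding plastic, and try a 20 to 40 µm filter if yours is finer.

On one prep, count GFP cells before filtering, after filtering and after sorting. Intact larvae on the filter mean underdigestion, while many dead cells suggest harsh handling.

Then try six plates, piloting the digest on each new line first. Low-input RNA-seq works well from 5,000 to 10,000 cells, so you may already have room to spare.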